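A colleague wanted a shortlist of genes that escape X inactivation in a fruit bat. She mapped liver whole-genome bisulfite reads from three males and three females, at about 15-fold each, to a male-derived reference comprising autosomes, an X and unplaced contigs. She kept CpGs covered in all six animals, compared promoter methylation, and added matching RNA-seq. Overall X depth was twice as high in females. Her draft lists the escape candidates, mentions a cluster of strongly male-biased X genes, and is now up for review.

Reads from a male include his Y, and an assembly made from them can hold megabases of Y inside the X or an autosome without listing any Y chromosome. The male-biased cluster could therefore be genes that females do not have. The whole-X average would hide such a block, and the shared-coverage filter discards the evidence. Linkage needs checking before the shortlist goes out.

1. Return to the unfiltered alignments, retaining sites with no reads, and divide each bat's depth by its autosomal depth.

2. Plot both sexes along every chromosome, widening the windows until autosomal ratios settle. Average each unplaced contig, skipping those with 40 or fewer CpG cytosines.

3. Compute S = 1 − (mean female depth / mean male depth). Values below −0.5 suggest X-specific sequence, and −0.5 to 0.5 suggests autosomal or pseudoautosomal sequence. Above about 0.7, where females have under 30% of male depth, the region is candidate Y. Above 0.95, the evidence is strong.

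4. Find Sry by homology as a positive control, even if liver does not express it. Adjust the cutoffs using its score and the peaks in the histogram of S, leaving intermediate values unassigned. Mismapped reads can lower the scores of real Y, and a quarter or so of Y fragments may be missed.

5. Check that each candidate is covered in every male, much lower in every female, and expressed only in males if at all. Confirm by male-specific PCR, bearing in mind that primers may also amplify a similar X copy.

6. Remove misplaced blocks and their genes from both the X set and the autosomal baseline, then repeat the escape analysis on sequence measured as X-specific.

If the cluster proves to be Y, its male bias says nothing about X inactivation. Report it as Y-linked, with its position on the Y unknown.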